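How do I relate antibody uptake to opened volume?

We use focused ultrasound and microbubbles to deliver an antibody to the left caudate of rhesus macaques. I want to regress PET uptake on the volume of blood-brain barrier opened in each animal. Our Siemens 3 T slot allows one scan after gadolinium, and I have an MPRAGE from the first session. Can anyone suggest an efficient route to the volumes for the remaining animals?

Change the acquisition first, because your regression inherits its errors. Use T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo, with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels.

Faint gray matter enhancement can disappear into MPRAGE's strong tissue contrast, making volumes too small. FLASH gives a flatter background, but circulating gadolinium lights up vessels, which can make volumes too large. In SPACE, flowing blood loses signal along the echo train while leaked gadolinium stays bright.

Collect MPRAGE before contrast for registration. Give 0.1 mmol/kg, and hold the sonication-to-injection and injection-to-scan intervals constant. Outline enhancement along the entire beam, including the putamen, and multiply the voxel count by 0.125 mm³. Large vessels should be dark and the right caudate free of similar foci. View each candidate in three planes to exclude slow veins and choroid plexus.

The accuracy gain is unquantified and labs report mixed results, so book extra time early on to run both SPACE and gradient echo after contrast, alternating their order.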